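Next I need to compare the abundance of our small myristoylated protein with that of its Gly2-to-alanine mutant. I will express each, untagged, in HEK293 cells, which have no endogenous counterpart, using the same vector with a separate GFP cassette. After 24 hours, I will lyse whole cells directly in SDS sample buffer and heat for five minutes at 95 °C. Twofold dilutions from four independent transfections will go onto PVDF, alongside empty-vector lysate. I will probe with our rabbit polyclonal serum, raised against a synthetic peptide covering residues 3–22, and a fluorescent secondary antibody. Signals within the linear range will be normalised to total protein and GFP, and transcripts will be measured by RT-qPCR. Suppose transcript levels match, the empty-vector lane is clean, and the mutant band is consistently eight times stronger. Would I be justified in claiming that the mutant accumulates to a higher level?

Matching transcripts and GFP normalisation make unequal transfection or transcription a poor explanation for an eightfold difference. Losing myristate could move the protein from membranes to cytosol, but I am dissolving whole cells in hot SDS, so I discard no fraction in which the wild type could hide. The dilutions guard against saturation, and the clean empty-vector lane establishes that the band is my protein.

To turn band strength into abundance, I also need the serum to recognise both forms equally. Residues 3–22 are identical in the two, so the substitution itself lies outside the immunogen. However, once the initiator methionine is removed, the wild type carries a fourteen-carbon chain on Gly2, immediately beside that sequence. The rabbit saw a peptide without it. The amide linkage survives heating in sample buffer, and when SDS is washed from the blot, the chain could pack against nearby residues or hold them against the hydrophobic PVDF. Having a polyclonal serum is limited protection, because a twenty-residue peptide may offer only one or two dominant epitopes.

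If myristate hid those epitopes, equal amounts of protein would give a weak wild-type band and a strong mutant band. Both would dilute linearly, the ratio would repeat in every transfection, and the transcripts would match. That is exactly my result. A real difference is also plausible, since membrane attachment and the identity of the N-terminal residue can both affect turnover. I cannot say whether recognition explains none, some or all of the eightfold signal, and repeating this blot would not tell me.

I am therefore not yet justified in claiming greater accumulation, only a stronger signal with this serum. I will measure both proteins in the same lysates by targeted mass spectrometry, using shared peptides well beyond residue 22. That also bypasses any difference in how these small proteins are retained on PVDF. If the mutant is still in excess, I will make the claim using the ratio from those peptides.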